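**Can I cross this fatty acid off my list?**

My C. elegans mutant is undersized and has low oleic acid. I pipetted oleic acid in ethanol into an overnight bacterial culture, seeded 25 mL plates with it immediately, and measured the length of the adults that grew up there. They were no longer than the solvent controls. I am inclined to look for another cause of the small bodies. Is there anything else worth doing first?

Try methyl oleate first. With lipid added to the bacteria just before seeding, chemical form can decide whether you see rescue. A free acid may appear inactive even when the worms would respond to an equal dose of the methyl ester, so your result does not yet rule oleate out. Easier passage through membranes is the usual explanation, though it has not been demonstrated.

Here is how I would redo it.

1. **Get the ester at high purity.** Sodium oleate is a doubtful substitute, because in buffer it is the same species you have already tried.
2. **Prepare the stock.** About 29.6 mg/mL in ethanol gives 100 mM. Flush the vial with inert gas and freeze it.
3. **Dose for the whole plate.** The volume to add is the target concentration times the agar volume, divided by the stock concentration. For a starting dose of 50 µM in 25 mL, that is 12.5 µL. Check your earlier arithmetic too, since dosing for a 500 µL lawn would supply only one fiftieth as much.
4. **Mix and seed together.** Put the stock into each plate's portion of bacteria right before spreading. Control plates receive an equal volume of ethanol.
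5. **Measure as before.** Match age, temperature and cholesterol, and include wild type so that you can recognize partial recovery. Try several doses.
6. **Confirm uptake.** If the animals remain small, wash them well and check whether oleate or its products have risen.

Support for preferring esters comes from only a few lipids and conditions, so I can't promise that oleate behaves this way. Keeping a free-acid group at the same dose will let you find out.

If the lipid is restored and the worms are still short, looking elsewhere is reasonable. If they lengthen, either oleate or something derived from it contributes to body size.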